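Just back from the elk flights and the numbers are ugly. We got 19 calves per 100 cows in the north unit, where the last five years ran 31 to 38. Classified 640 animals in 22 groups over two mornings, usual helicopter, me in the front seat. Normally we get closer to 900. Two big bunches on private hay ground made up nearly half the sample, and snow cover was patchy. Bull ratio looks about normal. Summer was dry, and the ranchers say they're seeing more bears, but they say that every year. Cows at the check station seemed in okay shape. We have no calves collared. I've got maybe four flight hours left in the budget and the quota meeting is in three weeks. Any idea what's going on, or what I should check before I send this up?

My best bet is that the two hay-ground herds skewed your sample, possibly on top of a real decline. Calf ratios vary between groups, and patchy snow makes small bands in timber easy to miss.

Recalculate without those two bunches, then bootstrap by group for a confidence interval. If the other 20 groups come out near 30, suspect the survey. If they're also near 19, take the drop seriously.

- Coverage may have been unrepresentative. Compare group sizes, locations and survey dates with past years. An earlier autumn flight might read low if cows with calves hadn't yet joined the visible groups. Then spend about three flight hours on missed ground after fresh snow.
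- Calves get overlooked in big, milling bunches. Get landowner permission and reclassify both by spotting scope as they feed, which costs no flight time.
- Drought or bears could have reduced calf numbers. Check neighboring units and any lactation records from the check station. Decent cow condition doesn't rule this out, since cows that lose calves early regain fat. You can't pin it on bears without mortality data.

Use the last hour to photograph the big groups if ground access fails. If you can't resurvey in time, report 19 as provisional, with and without those herds, and recommend a conservative antlerless quota pending a late-winter ground count.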